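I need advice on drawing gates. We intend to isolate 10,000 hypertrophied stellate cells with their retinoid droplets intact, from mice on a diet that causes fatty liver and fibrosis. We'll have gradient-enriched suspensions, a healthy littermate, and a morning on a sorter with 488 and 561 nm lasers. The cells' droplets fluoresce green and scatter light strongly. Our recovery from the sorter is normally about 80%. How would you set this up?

You want an intact structure, yet both of your handles on it are whole-cell totals. A total can't say whether the contents are still properly packaged, so pushing for the largest value can favour cells that are falling apart.

With these cells, the tempting move is to chase granularity. The green events with the greatest side scatter mostly come out opaque, with diffuse fluorescence and no separate droplets. Injury during sorting is one possible explanation. Because they stay green, you could reach 10,000 apparently pure events and have only a few thousand of the cells you need.

Give the gate an upper scatter limit. After excluding debris and doublets, plot linear side scatter, ideally from the 561 nm laser, against logarithmic green fluorescence. Set the green floor above both the littermate's cells and the dim population. Divide the bright cloud into medium and high bands, and examine 100–200 sorted cells from each. Place the limit where opaque cells take over, and collect the medium band beneath it.

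Expect roughly half to be intact. That means sorting at least 10,000/(0.5 × 0.8), or 25,000 events, and recalculating once you have your own intact fraction.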